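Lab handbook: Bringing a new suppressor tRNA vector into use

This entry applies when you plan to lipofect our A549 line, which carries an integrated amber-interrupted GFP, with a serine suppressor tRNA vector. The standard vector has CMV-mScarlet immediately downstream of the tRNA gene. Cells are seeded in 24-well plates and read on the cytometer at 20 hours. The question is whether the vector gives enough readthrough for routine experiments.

1. Transfect the vector beside the same plasmid lacking the entire CMV-mScarlet cassette. In lipofected A549 cells, a closely spaced Pol II marker sharply reduces the fraction of cells showing readthrough from the Pol III-transcribed tRNA. The marker-free plasmid shows how many responders you are losing.

2. Match plasmid copy number, and bring total DNA to the same mass with promoterless filler. Equal masses of the two plasmids would supply extra copies of the shorter one and confuse the comparison.

3. Harvest both at the planned 20 hours. With CMV, the deficit widens between 12 and 20 hours, so an early check can understate it.

4. Divide GFP-positive live cells by all live cells, multiply by 100, and compare the two plasmids. This is the deciding measurement. Do not substitute the red cell count or the brightness of green cells. At this time point, the combined vector gives about as many red cells as a marker-only plasmid, and its few responders are about as bright as those given the tRNA alone. Either reading could pass a vector that has lost much of its activity.

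5. If the vector falls short, first try co-transfecting mScarlet on its own plasmid, and repeat step 4. The repeat is needed because separation is not an established way to restore readthrough. Keep all live cells as the denominator, since some red cells may lack the tRNA plasmid.

6. Do not count on reversing the cassette or changing to EF1a. Tandem and convergent arrangements behave alike, and both promoters cause a large loss.

7. Choose by measured readthrough. Keep the combined vector if it already supplies enough green cells for your experiment. Otherwise, use an arrangement that does, and calculate the number of wells to seed from its GFP-positive percentage.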